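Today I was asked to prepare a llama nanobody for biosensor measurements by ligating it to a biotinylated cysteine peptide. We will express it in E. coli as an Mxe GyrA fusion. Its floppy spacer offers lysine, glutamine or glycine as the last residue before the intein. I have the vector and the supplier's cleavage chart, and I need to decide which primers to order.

I'll start with glycine, despite the chart. Lysine and glutamine can hydrolyze during warm expression, leaving up to half my nanobody unable to ligate, whereas glycine should lose a tenth or less. To release it, I'll use 200 mM MESNA in strong HEPES buffer, pH 7.4, for at least 12 hours at room temperature. Labs disagree about glycine, so I need a pilot, with lysine as backup. I'll compare free intein with fusion on a thiol-free harvest gel, correcting for mass, and see what stays uncleaved on the chitin afterward.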